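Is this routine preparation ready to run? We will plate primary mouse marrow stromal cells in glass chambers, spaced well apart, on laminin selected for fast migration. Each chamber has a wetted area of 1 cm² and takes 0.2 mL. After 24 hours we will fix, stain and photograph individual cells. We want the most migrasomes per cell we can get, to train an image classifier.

Tangled networks from neighbouring cells are the usual concern, and your wide spacing deals with them. What I would question is the use of one quantity to select for another. A stand-in ranks conditions reliably only while the thing you want depends on it, and a second source can upset the order. Speed is your stand-in for migrasome number. A surface on which cells hardly move would lose that contest even if it were covered in migrasomes, leaving you with fewer training examples than you could have had.

In primary human marrow stromal cells there is such a source, because the retracting edges of stationary cells also leave fibres and migrasomes. Poly-L-lysine outyields laminins, collagen IV and fibronectin at 24 hours, probably by securing the fibres better. That ranking rests on thin evidence and needs checking in mouse cells.

Add a pilot before committing. Coat some chambers with 0.2 mL of 25 µg/mL poly-L-lysine, giving 5 µg/cm², and run them alongside your laminin and 5 µg/cm² fibronectin. At 24 hours, count around the full outline of over 50 cells per coating. Do three independent experiments and choose by median migrasomes per cell.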